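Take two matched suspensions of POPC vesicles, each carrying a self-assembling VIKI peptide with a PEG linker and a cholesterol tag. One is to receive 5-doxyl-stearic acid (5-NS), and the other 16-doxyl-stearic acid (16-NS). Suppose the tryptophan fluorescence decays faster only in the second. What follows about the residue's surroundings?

Quenching adds a decay rate, 1/τ = 1/τ0 + kq[Q], so it measures encounters with quencher Q. Inferring depth assumes those encounters occur at the label's nominal position. Yet this peptide shows 16-NS-only quenching while at least partly water-exposed.

Exposure therefore needs a quencher that largely stays in water. Titrate acrylamide with and without vesicles, fitting intensities to I0/I = 1 + Ksv[Q]. Burial would suppress Ksv and usually shift emission blue, so a mostly preserved Ksv plus a red shift indicates at least partial exposure. Expect that outcome, confirm binding with di-8-ANEPPS, and report exposure without a depth.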